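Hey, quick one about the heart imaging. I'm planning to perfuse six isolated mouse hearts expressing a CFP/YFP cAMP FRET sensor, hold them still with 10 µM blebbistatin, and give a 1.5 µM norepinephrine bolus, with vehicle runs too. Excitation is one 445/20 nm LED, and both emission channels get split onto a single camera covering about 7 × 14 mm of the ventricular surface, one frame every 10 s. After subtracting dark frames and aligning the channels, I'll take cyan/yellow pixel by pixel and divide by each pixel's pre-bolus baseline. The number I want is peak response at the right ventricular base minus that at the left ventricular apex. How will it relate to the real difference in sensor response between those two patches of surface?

The curved surface won't be lit evenly, but both colours come from the same excitation at the same moment, so local brightness cancels in cyan/yellow. Any fixed difference in collection between channels then cancels when you divide by baseline. Lighting could only leave a false regional response if the geometry shifted or a patch were dim enough for background to dominate. Blebbistatin holds the geometry steady, you're subtracting dark frames, and the vehicle runs will show any drift. Dimmer patches will mainly be noisier, so average each region before taking its peak.

Your number should track the real base-minus-apex difference in fractional sensor response, in both sign and approximate size.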